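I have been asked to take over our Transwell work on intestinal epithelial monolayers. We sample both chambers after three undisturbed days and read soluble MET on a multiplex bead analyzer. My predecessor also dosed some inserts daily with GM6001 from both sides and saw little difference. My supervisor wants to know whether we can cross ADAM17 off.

I must knock ADAM17 down stably before answering. Beads and inserts still measure days of unstimulated shedding, which GM6001 or BB-94 can largely miss even when ADAM17 drives it. Heavy daily dosing on both sides gives me no guarantee.

I will select cells carrying either of two independent lentiviral shRNAs, then seed them beside non-targeting, empty-vector and untransduced cells. Spare inserts will provide ADAM17 blots at the opening and close of the 72-hour window. For each chamber, I will convert concentration to amount per cell and take 1 − (knockdown ÷ non-targeting control), with at least three biological replicates and two isolates.

Other inserts will overexpress TIMP-1, TIMP-2 or TIMP-3, against empty vector. A response to just TIMP-3 would back ADAM17, provided caspase-3 stays low and the barrier holds.

ADAM17 stays if both shRNAs cut release. I will cross it off only after deep depletion has no effect, with an interval excluding a worthwhile reduction. I don't know whether these drugs mislead in polarized cells, so matched GM6001 inserts will check that.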